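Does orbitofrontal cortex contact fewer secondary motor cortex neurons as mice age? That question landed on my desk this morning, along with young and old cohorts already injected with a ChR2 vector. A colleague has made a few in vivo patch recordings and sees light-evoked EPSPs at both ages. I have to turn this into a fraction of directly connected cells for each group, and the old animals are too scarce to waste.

Counting every EPSP would include polysynaptic responses, so I need to block spiking. Borrowing the slice cocktail of 1 µM TTX and 4-AP would be a mistake. So little TTX may not silence deep cortex, and the convulsant is dispensable because monosynaptic EPSPs outlast spike block in vivo when the light is strong.

My sequence will be baseline pulses (2 ms, about 20 mW, 400 µm across), then 1 mM TTX by itself on the craniotomy, a current injection to prove spikes are gone, and identical pulses again. Cells that keep their EPSP count as connected.

To spare animals, I'll do that for around 15 cells, find the pre-drug onset that best splits the outcomes (likely about 5 ms), and score the rest drug-free at that illumination. Poor separation would mean continuing with TTX.

I don't know that one cutoff suits both ages. Weaker expression in old mice could look like lost connections, so each cohort gets its own calibration. If nothing survives TTX, I'll inspect expression and light before thinking about 4-AP.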